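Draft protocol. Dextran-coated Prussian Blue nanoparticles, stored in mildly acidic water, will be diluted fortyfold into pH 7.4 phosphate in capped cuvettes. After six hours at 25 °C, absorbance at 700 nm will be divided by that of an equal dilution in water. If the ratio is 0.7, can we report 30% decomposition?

Comments. One process is being charged with a whole difference, so anything else contributing will inflate it. Acid output can overstate glycolysis in this way, since even sugar-free cells register some after respiration is blocked.

Here the extra contributor may be pH, making dextran seem a poor protector. Albumin-coated particles entering pH 7.4 show a reversible blue shift and lose about 20% of their absorbance within seconds, without decomposing. Suspect the same with dextran, and revise as follows.

1. Blank with the phosphate buffer.
2. Read each sample within a minute of mixing into it, and take that as 100%.
3. Divide later readings by this value.
4. Return a fresh aliquot to the stock's pH, correcting for volume. A reversible shift should disappear.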